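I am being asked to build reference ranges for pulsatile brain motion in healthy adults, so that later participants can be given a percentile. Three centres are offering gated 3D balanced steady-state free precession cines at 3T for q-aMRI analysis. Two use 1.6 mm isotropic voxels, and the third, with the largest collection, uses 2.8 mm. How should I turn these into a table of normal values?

Most people would start by pooling everything, with a common matrix and smoothing width in millimetres. But q-aMRI gives bigger displacements from brain scans coarser than about 1.8 mm even after that treatment. The third centre would push my upper limits up, and unusually strong motion on a finer scan could then look ordinary.

I'll calculate percentiles of apparent displacement from the 1.6 mm scans alone, identically processed, and require that protocol for anyone scored against them. I'm inviting the third centre to contribute new scans at 1.6 mm.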